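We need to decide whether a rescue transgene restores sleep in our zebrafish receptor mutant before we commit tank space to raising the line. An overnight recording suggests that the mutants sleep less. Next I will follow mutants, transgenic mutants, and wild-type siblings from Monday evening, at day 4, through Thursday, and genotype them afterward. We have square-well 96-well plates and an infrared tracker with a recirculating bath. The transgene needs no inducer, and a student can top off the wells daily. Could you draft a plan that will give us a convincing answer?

Judging rescue requires controls that behave well through Thursday, so seal the plates and cancel the top-offs. An open well that loses 15% of its water becomes about 18% saltier, and refilling reverses this at once while startling the larva. Sealing sounds risky for oxygen, but causes no evident harm over days 4 to 7. Behavior is said to hold up better, although the improvement has not been measured and the salt explanation remains a hypothesis.

1. Seal a practice plate to estimate how many wells trap bubbles. Increase your numbers enough to cover that loss in all three genotypes.
2. On Monday evening, put one larva in each well, with the groups mixed across the plate. Add embryo medium until it is about level with the rim, roughly 650 µL.
3. Blot the rims. Apply clear optical adhesive film, as sold for quantitative PCR, working from one side to the other and pressing around each well.
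4. Mark every well with a bubble for exclusion, since bubbles can distort the movement signal.
5. Mount the plate in the bath at 28.5 °C. Choose movement thresholds with the film on, comparing detections with video in both light and darkness.
6. Do not feed, add water, or change medium. Monitor temperature and tracking from outside the closed box.
7. On Thursday, examine the larvae and drop any further wells with bubbles or leaks. Then genotype.
8. Count each stretch of inactivity lasting at least one minute as sleep, and plot sleep and activity for every day and night.

Wild-type larvae should show a clear rhythm and vigorous daytime swimming to the finish. If they fade, check their health, the temperature, and the seal, then compare siblings in sealed and refilled open plates. Once the controls pass, estimate how much of the gap between mutant and wild-type sleep the transgene closes.

If a later experiment requires dosing during recording, keep all its groups open and replace evaporated water daily.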